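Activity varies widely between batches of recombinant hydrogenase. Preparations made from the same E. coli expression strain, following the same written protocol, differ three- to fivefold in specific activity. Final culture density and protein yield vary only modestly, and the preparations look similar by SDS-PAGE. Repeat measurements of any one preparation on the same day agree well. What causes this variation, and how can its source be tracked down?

The likeliest cause is a varying fraction of enzyme with a complete active site, since immature and mature protein look almost identical on a gel. Maturation depends on things protocols rarely fix, especially oxygen supply after induction, metal availability and the condition of the maturation plasmid. Next come oxygen damage or cofactor loss during purification, then differences in activation or assay conditions between days.

I'd work backwards, starting with the cheapest test.

1. Assay good and poor preparations together, with fresh reagents and protein measurements, before and after reductive activation under H2. If they converge, standardise activation and include a frozen reference aliquot in every assay.
2. Measure metals and the UV-vis spectrum. For a NiFe enzyme, activity that tracks nickel content implicates maturation, while a low 420/280 nm ratio suggests missing clusters. Full metal content with low activity suggests damaged or inactive sites, which FTIR can help distinguish.
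3. Purify two halves of one pellet on different days, then pellets from separate cultures side by side. Whichever comparison reproduces the spread identifies the stage responsible.
4. If it is growth, use fresh transformants and fresh iron stock, and fix flask type, fill volume, closure, shaking speed and induction density. If it is purification, track total activity at each step and standardise time and air exposure.

From now on, freeze a small pellet from every culture so that you can compare extracts retrospectively.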